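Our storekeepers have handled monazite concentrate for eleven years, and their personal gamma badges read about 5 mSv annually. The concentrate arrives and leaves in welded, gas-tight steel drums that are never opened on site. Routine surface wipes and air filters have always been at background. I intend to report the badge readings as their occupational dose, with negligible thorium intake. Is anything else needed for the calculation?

Report it as you propose. Urine or lung checks matter when people breathe substantial amounts of thorium dust for years, because group air samples can understate what individuals inhale. Your concentrate stays inside welded drums, so there is no dust exposure to underestimate, as the wipes and filters confirm. The 5 mSv comes from external gamma radiation and gives no reason for bioassay. Use each storekeeper's background-corrected badge total, record thorium intake as negligible, and continue your usual drum inspections and contamination surveys.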